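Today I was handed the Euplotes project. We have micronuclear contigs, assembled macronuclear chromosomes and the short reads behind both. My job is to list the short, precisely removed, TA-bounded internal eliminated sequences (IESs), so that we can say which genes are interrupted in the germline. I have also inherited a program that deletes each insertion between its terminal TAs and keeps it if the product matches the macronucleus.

The program assumes that each gap holds one element. What if two IESs sit three retained bases apart? The aligner won't anchor on three bases, so I'll get one gap. The program will cut away those bases and a retained TA, see a mismatch and drop both IESs. I might then call an interrupted gene uninterrupted.

So I need its discard pile. I also need positions where micronuclear read alignments end in excess without an accepted call, reassembled locally if necessary.

For each, I'll look for two close TAs in the macronuclear junction and seek that same stretch within the germline segment. I'll allow spacers from one base up to whatever my aligner reliably separates. A split counts only if both pieces are TA-bounded and removing them gives an exact match. Each must also reach the minimum length among my confident Euplotes calls.

I don't know how common pairs are here, and the splitting rule has no benchmark. I'll inspect spanning reads, mark ambiguous splits, and amplify and sequence several sites from fresh DNA before reporting genes.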